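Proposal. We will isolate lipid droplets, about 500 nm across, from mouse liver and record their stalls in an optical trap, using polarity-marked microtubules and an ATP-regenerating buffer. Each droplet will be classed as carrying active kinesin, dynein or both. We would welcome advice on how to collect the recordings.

Review. Each label could end up resting on one setup, and consistency within a setup cannot show whether another would change the answer. In quantum chemistry, similarly, a calculation can pass its internal diagnostic while a different method gives the same molecular ring a different magnetic classification.

Your setup is the droplet's orientation. Lipid-coated beads of this size often conceal one motor, probably because only a small patch stays facing the track. I suspect droplets could too, which would shrink your "both" class.

Treat one-way stalls as evidence only about the motors engaged in that placement. After several stalls, lift the droplet clear, turn off the trap briefly to let it tumble, and retest it on the same microtubule. Reversals between placements, with few within them, would confirm the concern. Count placements as trials, budgeting six active ones if directions split evenly, and more otherwise.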